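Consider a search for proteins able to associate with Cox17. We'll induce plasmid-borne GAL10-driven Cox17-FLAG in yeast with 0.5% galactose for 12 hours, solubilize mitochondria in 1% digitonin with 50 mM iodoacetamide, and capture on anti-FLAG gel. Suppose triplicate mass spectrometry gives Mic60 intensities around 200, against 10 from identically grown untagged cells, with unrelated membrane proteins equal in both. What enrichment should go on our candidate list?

We judge enrichment by comparing what the anti-FLAG gel recovers with the bait against what it recovers without it. The untagged cells were grown identically, so their Mic60 intensity of 10 represents background sticking to the gel. Unrelated membrane proteins are equal in both samples, which argues against our simply having loaded more material or carried over more membrane in the tagged one. Iodoacetamide blocks free thiols, limiting disulfides that cysteine-rich Cox17 might otherwise form after lysis.

We might pause over the GAL10 promoter, since 12 hours of induction will probably raise Cox17 well above its native level, and extra bait can populate a weak interaction that is normally rare. That would matter if we were estimating how much Cox17 is bound to Mic60 in an ordinary cell. Here, though, we are looking for proteins able to associate with Cox17, and an association favoured by abundant bait still meets that description. Overproduction gives us no reason to discard the hit or adjust its value.

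We therefore divide the tagged intensity by the control intensity, 200 by 10, with no further correction because the background proteins have a ratio of one. Digitonin preserves many membrane complexes, so the association could be direct or through a neighbouring MICOS subunit, and either qualifies. Mic60 goes on our candidate list as about 20-fold enriched over the untagged control, a log2 ratio of roughly 4.3.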